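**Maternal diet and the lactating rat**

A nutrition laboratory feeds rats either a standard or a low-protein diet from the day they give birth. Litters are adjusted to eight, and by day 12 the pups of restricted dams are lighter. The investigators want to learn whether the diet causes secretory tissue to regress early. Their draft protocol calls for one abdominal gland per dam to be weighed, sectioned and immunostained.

A diet acts on the whole animal, and a litter draws on many glands. In mice, the thoracic #3 glands can involute while the same dam's routinely sampled #4 glands retain normal involution markers. The evidence is narrow and may not extend to rats, which have six pairs, but an abdominal sample cannot be assumed to speak for the chest. Treating both sites as primary samples tests the matter directly.

Begin by recording pup deaths and teat use. At necropsy, expose and photograph every pair before cutting any out.

Next, remove and weigh a defined thoracic pair and the abdominal pair from every dam. This step matters most, because no later assay can recover a region that was never collected. Add any abnormal gland and its counterpart from a control. Keep small or unsuckled glands, and never pool positions or exchange one for another.

Fix the left glands and snap-freeze the right in both diet groups. Where the sides differ visibly, divide each gland between the two treatments. Remove adhering muscle and lymph nodes before freezing.

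At both sites, measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Involution is indicated by alveolar loss together with higher pSTAT3, more cell death and lower pSTAT5. Abundant casein does not show that milk reached the pups.

Compare diets separately at each site, with the dam as the experimental unit. To establish a regional response, subtract each dam's abdominal value from her thoracic value and test whether that difference depends on diet.

Finally, read any regression against the suckling records, since a neglected gland involutes by itself. Virgin and late-pregnant tissue from the same position shows whether it had developed normally beforehand. If both sites are healthy, milk composition, ejection and maternal care deserve closer attention.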